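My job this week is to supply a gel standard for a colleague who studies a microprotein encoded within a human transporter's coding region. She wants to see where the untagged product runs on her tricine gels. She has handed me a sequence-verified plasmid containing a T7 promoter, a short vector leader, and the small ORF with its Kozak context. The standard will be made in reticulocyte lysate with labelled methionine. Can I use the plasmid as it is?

An overlapping ORF trimmed to its Kozak context makes me pause. When such a plasmid is transfected into cells, it can produce plenty of mRNA and no visible protein because ribosomes slip past the start. In that setting I would try restoring the native upstream sequence, even if it contained AUGs.

This reaction, however, takes place in lysate. The help from a long native leader is something to look for in cells, particularly after DNA delivery. In an extract, a minimal template can translate well even when it fails in cells, and the longer leader may actually lower output. Either template would encode the same microprotein, so recloning would not give her a better size standard.

I'll use the plasmid as supplied. I'll set up the ordinary coupled transcription and translation reaction alongside a no-DNA control, run both on a tricine gel, and look for a labelled band that depends on the template. I'll hand it over as a migration marker, which makes no claim about expression in cells.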